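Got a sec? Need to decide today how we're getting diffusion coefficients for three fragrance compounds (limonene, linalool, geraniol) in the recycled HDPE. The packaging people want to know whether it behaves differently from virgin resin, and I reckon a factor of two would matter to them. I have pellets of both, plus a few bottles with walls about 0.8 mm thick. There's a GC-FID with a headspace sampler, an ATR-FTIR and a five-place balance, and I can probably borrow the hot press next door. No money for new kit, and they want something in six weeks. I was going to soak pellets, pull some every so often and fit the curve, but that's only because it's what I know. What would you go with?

I'd borrow the press and use film stacks. Pellets equilibrate slowly and have awkward geometry, and soaking in neat fragrance swells HDPE and inflates the diffusion coefficient. A stack should resolve a factor of two comfortably.

Press both resins to 50 to 100 µm at about 180 °C, cooling them identically because crystallinity affects diffusion. Measure each film's thickness. Load thicker donor sheets with all three compounds from vapour, to below about 1% by weight. Clamp each against 10 to 15 clean films between foil-lined plates, and hold at 23 °C.

Run a pilot in week one, then triplicates, starting with about 1, 4 and 14 days, as the alcohols will probably lag behind limonene. Peel the films straight into vials, extract overnight in hexane with an internal standard, and run the GC-FID. Use headspace if you can't inject liquids. Fit concentration against depth to Fick's second law. Run blanks, because recycled HDPE often already contains limonene.

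If poor contact gives ragged profiles, follow desorption from single loaded films in moving air instead. Without the press, use bottle wall coupons at 40 °C, accepting that they may only give you the early part of the curve. Pressed films compare the resins, so start a few coupons now anyway as a check on the moulded bottles.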